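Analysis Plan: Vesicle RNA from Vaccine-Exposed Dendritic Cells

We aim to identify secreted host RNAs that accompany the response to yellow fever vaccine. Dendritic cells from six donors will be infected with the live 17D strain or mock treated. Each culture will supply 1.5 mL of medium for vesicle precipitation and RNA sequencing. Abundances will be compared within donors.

Because 17D replicates, its virions would join the pellets in one arm, contributing RNA that read filtering cannot fully remove. Both arms will therefore receive RNase A (1 U/mL) after clarification, then 56°C for one hour. Heat ruptures virions while surviving vesicles protect their contents, and the enzyme clears the viral RNA that heating would leave. A cold spin at 3,000 × g for 15 minutes will precede precipitation of the supernatant. As transfer to 17D is unproven, sequencing will require pilot pellets that retain host RNA and become negative by viral RT-PCR and plaque assay.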